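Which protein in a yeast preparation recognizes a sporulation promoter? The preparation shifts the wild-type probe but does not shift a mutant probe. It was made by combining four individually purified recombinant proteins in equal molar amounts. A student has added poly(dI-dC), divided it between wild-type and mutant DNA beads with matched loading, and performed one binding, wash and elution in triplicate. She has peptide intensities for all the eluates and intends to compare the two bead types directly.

A protein's signal in a bead eluate arises from its input amount, the fraction retained and how readily its peptides are detected. For a given protein, input and detectability are the same in both arms. Dividing wild-type intensity by mutant intensity therefore cancels them and estimates its relative retention on the two sequences.

With an extract, hundreds of sticky proteins contribute signals and compete for the DNA. A scarce factor can be lost among them, then dismissed because traces appear in the control. That is when it helps to preclear each half on one bead type and move its supernatant to the other.

This preparation, however, consists of four purified proteins at equal concentrations. There is no crowd of unknown binders to remove, and each protein can be examined individually. A second round would only add handling losses.

The student should proceed with her direct comparison. She should calculate the wild-type to mutant ratio for each protein in each replicate and look for consistent enrichment, allowing for some signal on mutant beads. Gel shifts with the enriched proteins, separately and combined, will confirm the assignment.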